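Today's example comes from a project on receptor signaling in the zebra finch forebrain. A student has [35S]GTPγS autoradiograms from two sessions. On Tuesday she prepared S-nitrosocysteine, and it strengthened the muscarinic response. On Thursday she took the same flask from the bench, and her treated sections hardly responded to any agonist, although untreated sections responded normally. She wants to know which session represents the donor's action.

Data like these can arise when one flask holds different chemicals on different days. S-nitrosocysteine decays quickly, and what it leaves behind need not be inert. After two days in light and air, it can suppress receptor responses broadly, hiding the selective action of fresh donor. Thursday's session therefore cannot represent the donor, and it cannot serve as a negative control either.

She should start again with new material. She mixes equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine, waits ten minutes in darkness, and neutralizes with 1.5 volumes of 100 mM NaOH. After checking the concentration near 335 nm, she immediately applies it at 0.5–1 mM for an hour during GDP loading. The sections stay dark, in buffer with 1 mM EDTA and no dithiothreitol.

Every treatment needs its own basal sections, since fresh donor can raise basal binding. Percent of control is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

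Next, she adds 1 mM reduced glutathione to parallel sections during labeling, which should remove the fresh-donor effect. She also tries fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. If only the S-nitrosothiols act, and reversibly, S-nitrosylation is supported, though S-thiolation is not excluded.

Above all, the old flask gets its own treatment group, beside untreated and pH-matched vehicle groups. She tests several receptors, including one that fresh donor barely touches, perhaps adenosine A1. Losing every response points to nonspecific interference. Only a stock shown to be inactive can become a control.

Remember that our knowledge here is thin. It concerns one donor aged one way in brain sections, and we do not know the responsible species, how soon the inhibition appears or whether thiols reverse it. Her own comparison must settle what happens in finch tissue.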